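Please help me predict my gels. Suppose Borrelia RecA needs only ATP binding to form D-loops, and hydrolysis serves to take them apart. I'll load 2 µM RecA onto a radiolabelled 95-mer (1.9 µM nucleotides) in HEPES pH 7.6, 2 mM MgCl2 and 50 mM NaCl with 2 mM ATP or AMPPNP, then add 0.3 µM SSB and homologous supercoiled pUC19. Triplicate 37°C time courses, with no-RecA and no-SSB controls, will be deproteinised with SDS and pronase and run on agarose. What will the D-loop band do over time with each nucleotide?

Your gel will show the balance between formation and removal, provided the joints survive workup. Removing RecA could in principle let the oligo escape by branch migration, erasing the difference between nucleotides. However, negative supercoiling stabilises a protein-free D-loop of this length, so losses should be small unless your plasmid is substantially nicked or you heat the samples.

I also considered whether AMPPNP will support a good filament. It can be a weaker cofactor than ATP, and 2 mM nucleotide leaves only a few tenths of a millimolar free magnesium, roughly, which could help SSB compete for the oligo. To change the pattern, though, SSB would have to strip nearly all the filaments before they pair. You are preloading RecA at about three times the amount needed to coat the oligo, and your premise is that binding suffices, so this is more likely to affect yield than curve shape. Your no-SSB lanes will show any such competition.

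With ATP, expect label to appear near the supercoiled plasmid position, peak early, probably within a few minutes, and then fade as hydrolysis drives disassembly, with label returning to the free oligo band. It may settle at a low level if reinvasion continues. With AMPPNP, expect the band to rise to a plateau and persist. It may form more slowly and need not exceed the ATP peak, so the telling difference is the absence of a later decline. The no-RecA lanes should be nearly blank. Sample at about 0.5, 1, 2, 5, 10, 20 and 30 minutes to catch both phases.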